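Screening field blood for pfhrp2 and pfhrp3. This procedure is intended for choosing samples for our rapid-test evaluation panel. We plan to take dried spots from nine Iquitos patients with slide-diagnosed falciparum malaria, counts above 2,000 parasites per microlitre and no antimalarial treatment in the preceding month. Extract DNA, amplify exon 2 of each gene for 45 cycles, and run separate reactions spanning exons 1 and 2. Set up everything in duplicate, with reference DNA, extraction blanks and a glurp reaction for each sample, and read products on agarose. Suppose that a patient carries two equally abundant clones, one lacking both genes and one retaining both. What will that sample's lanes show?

I start with the blood, where the intact clone contributes over 1,000 parasites per microlitre. Both clones dry onto the same paper and are extracted together, so losses should affect them equally. Even with a small punch and mediocre recovery, I would roughly expect tens to hundreds of intact genomes per reaction, which is ample for 45 cycles. The deleted clone supplies no target and does nothing to suppress amplification. Halving the template costs about one cycle, which an endpoint gel will not show.

Could a misidentified species confuse things? Vivax malaria is common around Iquitos and lacks these genes, but it would also fail the falciparum-specific glurp reaction. In this patient, the intact falciparum clone supplies template regardless, so that worry changes nothing.

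I therefore expect bands of the appropriate sizes for exon 2 and the exon 1 to 2 reactions of both genes, in both duplicates. Glurp and the reference DNA will be positive, and the blanks empty. Glurp may show two bands if the clones' alleles differ in length, but that would only reveal a mixture. The sample will be scored as positive for both genes, with the deleted clone hidden. If the panel needs pure infections, I would add clone typing or quantitative copy-number PCR.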